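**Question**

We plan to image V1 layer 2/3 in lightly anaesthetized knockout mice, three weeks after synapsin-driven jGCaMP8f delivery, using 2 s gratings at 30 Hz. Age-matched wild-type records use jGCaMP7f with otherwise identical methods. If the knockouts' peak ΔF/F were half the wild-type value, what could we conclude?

**Model answer**

The reference belongs to a different measurement class, and such references project their own typical values onto the new one. Similarly, HIV antibodies lead immunologists to overpredict rejection of other vector-delivered antibodies in macaques, possibly because they are exceptionally mutated. Here jGCaMP7f sets too high an expectation, so an indicator difference would be blamed on the gene.

No deficit could be concluded. Healthy jGCaMP8f mice give about 0.4 times the jGCaMP7f peak in these conditions, despite bigger single-spike responses. The frame rate misses brief peaks, and signals probably summate less. Half is therefore close to the healthy expectation. Record wild-type littermates with jGCaMP8f, matching stimulus, frame rate and analysis, and compare genotypes using one score per mouse.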